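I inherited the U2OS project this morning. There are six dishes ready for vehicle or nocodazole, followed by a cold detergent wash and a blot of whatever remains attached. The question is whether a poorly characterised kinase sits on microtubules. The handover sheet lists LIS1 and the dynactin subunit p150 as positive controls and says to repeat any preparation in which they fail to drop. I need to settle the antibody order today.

What else stays on that plastic? Nuclei do, and nocodazole apparently sends dynein, dynactin, BICD2 and LIS1 to their envelopes, where detergent leaves them. Both proposed controls could therefore rise in a perfectly good preparation. I'll judge depletion by tubulin and MAP4 instead.

The kinase band also reports a balance: whatever other retained structures gain, minus whatever microtubules lose. I'll image it alongside LIS1, with and without drug, in extracted and unextracted cells. I can't assume U2OS shows this recruitment, so I'll look at the nuclear rim myself.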